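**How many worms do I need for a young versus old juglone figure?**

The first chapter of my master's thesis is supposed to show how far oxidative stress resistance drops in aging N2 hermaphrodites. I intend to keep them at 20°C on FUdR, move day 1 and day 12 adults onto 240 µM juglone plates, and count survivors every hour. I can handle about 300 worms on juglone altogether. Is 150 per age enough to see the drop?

Spread those worms over five ages. In this assay, day 1 adults survive worse than day 12 adults, because resistance starts low, peaks around day 3 and only then declines. Putting everything into your two groups would give you a precise result suggesting that old age helps.

Time your synchronizations so that days 1, 3, 5, 8 and 12 are ready together. Three biological replicates of 20 per age use exactly your 300 worms. Pour the juglone fresh, count hourly and analyze by repeated measures ANOVA.

Grow extra siblings for two parallel assays, so that the chapter doesn't rest on one chemical. Score 2 mM paraquat with 25 µM FUdR daily and use a log-rank test. Score 37°C heat hourly for 8 hours and analyze it like juglone. Each assay's best age is its reference, and for this heat test day 1 is fine.

Labs get differing results, so treat this series as your local check before dropping any ages. Expect day 3 to lead on juglone, and if it does, plot all five ages and quote the loss from day 3 to day 12.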